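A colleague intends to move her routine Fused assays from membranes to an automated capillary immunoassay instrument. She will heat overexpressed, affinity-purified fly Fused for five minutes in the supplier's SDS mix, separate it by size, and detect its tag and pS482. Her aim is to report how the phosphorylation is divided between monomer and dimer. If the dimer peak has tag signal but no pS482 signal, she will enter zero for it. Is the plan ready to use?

The zero would be unjustified. On Western blots, the SDS-resistant Fused dimer hides pS482 that it does carry, even though an antibody against pT158/S159 recognizes the band. Her instrument also depends on antibodies reaching a protein that has stayed assembled in SDS, and a tag peak cannot demonstrate access to pS482.

She should cut the dimer from a preparative SDS gel, following the markers, to separate it from existing monomer. After electroelution and concentration, it should spend 4 to 8 days in 2× SDS loading buffer at −18°C. She can then compare equal intact and treated aliquots, requiring the tag to show dimer in one and monomer in the other. Increased pS482 relative to tag reveals under-reporting by the intact form.

Can she count on this? The treatment does release Fused monomers with detectable pS482 on a conventional blot. Reading them in capillaries is something to try, subject to the instrument's buffer limits and the same tag check. She should run the pair on a membrane first and take the dimer's status from that.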